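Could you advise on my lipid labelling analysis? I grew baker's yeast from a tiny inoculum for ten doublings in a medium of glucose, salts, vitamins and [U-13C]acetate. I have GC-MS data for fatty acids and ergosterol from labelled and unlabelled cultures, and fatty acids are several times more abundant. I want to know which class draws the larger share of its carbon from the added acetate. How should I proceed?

Most people would subtract natural abundance and compare 13C enrichment per carbon, and here that is right. It misleads when a large store of scavenged or pre-existing lipid dilutes new label into the background, making a 14C assay necessary. Your medium supplies no lipid, and after ten labelled doublings the inoculum contributes only about a thousandth of the material. Both pools were therefore made with tracer present, whatever their sizes.

Correct for natural isotopes and derivatisation carbon, divide excess enrichment by the tracer's excess enrichment, and compare the resulting shares across replicates.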